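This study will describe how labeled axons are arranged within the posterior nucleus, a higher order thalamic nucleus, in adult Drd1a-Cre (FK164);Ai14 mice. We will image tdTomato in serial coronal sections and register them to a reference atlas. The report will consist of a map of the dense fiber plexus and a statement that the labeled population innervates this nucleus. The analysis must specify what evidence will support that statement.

We will analyze the reporter images directly. Viral tracing becomes necessary when a conclusion treats an unlabeled region as lacking input, since a reporter can display one pathway while missing another. Our conclusion concerns fibers that are plainly visible, and dense higher order thalamic innervation in this line appears with reporter and virus alike.

We will outline the nucleus in each section, subtract background, map the labeled plexus, and summarize its position for each mouse. Those maps and representative images will support the statement that the population innervates the posterior nucleus.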